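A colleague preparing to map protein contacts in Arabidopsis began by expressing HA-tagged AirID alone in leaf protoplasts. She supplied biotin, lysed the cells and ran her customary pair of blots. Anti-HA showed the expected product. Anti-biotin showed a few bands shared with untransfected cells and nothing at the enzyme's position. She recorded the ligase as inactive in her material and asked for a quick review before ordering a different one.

The blots establish expression but leave activity open. Her customary check relies on the ligase biotinylating itself, as BioID and TurboID do. With unfused AirID, an empty position is expected from healthy enzyme too. That expectation comes from only a couple of expression systems, which is another reason to test her material directly.

She should capture the enzyme on anti-HA beads and add biotin, ATP and an AviTag protein of a different mass. Beads from untransfected cells provide the no-enzyme control. Extra biotin on the added protein would show that her AirID is catalytically competent.

Next she should attach AirID to a bait with an established partner and look for labelling of that partner. A band on the fusion may appear, but the partner is what counts. She needs a non-interacting protein for comparison and, ideally, a binding mutant. Her present construct should stay in the experiment, since free AirID can label other cellular proteins at high biotin concentrations such as 50 µM. She should choose a labelling time that separates the partner clearly from these controls, and postpone the order until then.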